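In crude membranes from baker's yeast of the AD1-8u- lineage, starving cells for an hour in ice-cold water and then storing the membranes at −20 °C makes the proton pump Pma1 undetectable in ATPase assays at pH 7.5. This happens within four days, even in membranes prepared with 20% glycerol. Planning from the activity of fresh, unstarved membranes therefore greatly overestimates the signal.

In control strains, which overexpress no transporter, starvation alone removes about 80% of the activity. Frozen storage with thawing alone removes about half. Lack of glucose is the likely cause of the starvation loss, although cold or osmotic stress could contribute.

To measure Pma1, harvest without starvation and assay membranes without freezing them. This avoids both losses. A workable assay measures phosphate released by 3–10 µg of protein in 60 minutes at 30 °C. Keep readings within your phosphate standards.

The usual inhibitor, vanadate, is not specific to Pma1. Starved, thawed control membranes retain some vanadate-sensitive activity, about as much as the background blocked by oligomycin. Subtracting oligomycin-sensitive from vanadate-sensitive activity gives a workable estimate, but it assumes that vanadate blocks all that background. It can go negative and hide a small signal.

To check your routine:

1. Split one culture between immediate harvest and your usual wash or starvation. Assay each preparation fresh and after your usual storage.

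2. Run replicate wells with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both. Estimate Pma1 as the rate with oligomycin minus the rate with both, which avoids that assumption. Oligomycin-resistant transporters can still inflate either estimate. Report signals within replicate scatter as undetectable.

3. If activity holds, keep your routine. If it drops, remove the responsible step, or match it across samples if enough signal remains. If even fresh, unstarved membranes are weak, check the preparation and try pH 6–6.5, nearer Pma1's optimum.

The loss also occurs in cells overexpressing the drug transporter Cdr1, where freezing alone removes about three quarters of Pma1 activity. To measure Cdr1, starve as above, freeze the membranes once at −20 °C for up to seven days, and subtract the activity of identically handled empty-vector membranes. This removes detectable Pma1 activity but costs roughly half of Cdr1's.

Frozen aliquots remain suitable for total protein assays and denaturing gels, which need no active enzyme. The loss isn't established for other strains, other ATPases, other glucose-free washes, purified membranes, −80 °C storage or pH 6 assays. In those cases, compare your routine with fresh, unstarved membranes before committing samples to it.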